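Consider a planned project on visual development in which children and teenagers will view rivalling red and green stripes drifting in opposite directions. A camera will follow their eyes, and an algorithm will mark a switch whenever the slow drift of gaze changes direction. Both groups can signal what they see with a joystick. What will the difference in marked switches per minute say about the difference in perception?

First plot each age group's detected rates against two references, joystick reports and known reversals in an on-screen replay, covering slow and fast rates. Draw the identity line on both plots.

The reason follows from how counts arise. Detected switches equal real switches, minus misses, plus false detections. For at least one detector, in young adults viewing moving dots, the balance is an excess in slow switchers and a shortfall in fast ones. Your plots must show whether children and stripes behave likewise.

Approximate each group's detected rate as D = a + bR, where R is the reference rate. Then:

D₁ − D₂ = (a₁ − a₂) + b₁R₁ − b₂R₂.

With shared coefficients, this becomes b(R₁ − R₂), which shrinks the gap when b lies between zero and one. With unequal coefficients, a gap can shrink, grow or appear from nothing. A strong correlation guarantees neither a = 0 nor b = 1.

Report raw rates, since inverting the fit may not recover true ones. Proceed normally if points follow identity. Declare a probable underestimate only if both groups share one flattened line against each reference. If errors are unequal or unknown, confirm the gap with another measure.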